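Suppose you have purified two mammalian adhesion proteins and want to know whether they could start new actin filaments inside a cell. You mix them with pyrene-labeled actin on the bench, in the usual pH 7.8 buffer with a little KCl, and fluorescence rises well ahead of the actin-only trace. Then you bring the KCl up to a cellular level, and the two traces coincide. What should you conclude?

You can conclude little, because your tube is still colder and more alkaline than a cell. Salt weakens electrostatic binding, while warmth and lower pH favor actin assembly, and you copied only the unfavorable condition. Activated talin and vinculin can look inactive for just this reason. So change all three together: use 100 mM KCl, 37 °C and pH 7.0, adjusted warm. Keep a 25 mM KCl, 20 °C, pH 7.8 reaction to show that the proteins work, and compare each reaction with its own actin-only control. Your pair may not recover, but now you have tested it fairly.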